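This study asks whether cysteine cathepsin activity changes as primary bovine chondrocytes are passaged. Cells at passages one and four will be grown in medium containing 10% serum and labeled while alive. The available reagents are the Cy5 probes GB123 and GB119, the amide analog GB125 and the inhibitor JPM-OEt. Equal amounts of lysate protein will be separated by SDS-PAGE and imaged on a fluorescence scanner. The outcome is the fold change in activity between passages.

Activity will be measured band by band. Non-quenched Cy5 probes can label serum albumin independently of the warhead, and the signal survives denaturing electrophoresis. Lane totals would therefore overestimate activity and could turn a difference in albumin carryover into an apparent effect of passage.

1. Cells at each passage will receive 50 µM JPM-OEt or 0.1% DMSO for one hour, followed by 1 µM of each probe, in separate wells, for four hours. Vehicle-only wells will be included, and washing will be identical throughout.

2. The entire gel will be scanned below saturation. The vehicle-only lane should be essentially blank.

3. A strong band near 66 kDa is expected with both GB123 and GB125, and it should persist after inhibitor. It will not be taken as evidence of contamination or swapped tubes. Quenched GB119 should give only a weak band there.

4. A band will count as cathepsin activity only if JPM-OEt suppresses it and GB125 does not label it. The first control tests dependence on protease activity, and the second tests dependence on the warhead. Cathepsins B and L are expected at roughly 24–35 kDa. Any GB125 signal in that range will be investigated before scoring.

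5. Each qualifying GB123 band will be integrated with local background subtracted. Its fold change will be the passage-four signal divided by the passage-one signal on the same gel. The albumin band will be measured and reported separately.

6. If background interferes, GB119 will be considered, bearing in mind that it reports mainly cathepsin L and may miss cathepsin B.

These expectations rest on limited, qualitative evidence, and the albumin band may be weaker if little serum carries over. The GB125 pattern will therefore be established in chondrocytes first. Probe incubated in complete medium without cells will serve as a reasonable, though unvalidated, check on the upper band's origin.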